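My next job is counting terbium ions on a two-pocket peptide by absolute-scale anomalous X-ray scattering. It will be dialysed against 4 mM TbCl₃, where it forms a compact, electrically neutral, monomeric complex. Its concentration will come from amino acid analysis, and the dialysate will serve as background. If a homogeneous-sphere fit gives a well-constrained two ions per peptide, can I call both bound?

People would query the peptide concentration first, but amino acid analysis pins that down. What gives me pause is equating all the material in a particle with one form of it, since bystanders then boost the count. A lightly washed tissue pellet, for example, can overstate protein aggregation, probably because normal protein comes down attached to the cytoskeleton. Peptide granules in excess lanthanide probably carry salt as their bystander, and this fit can then read ten times high.

For that, though, there must be an aggregate to house the salt. My particles are single compact molecules, with no spaces between packed peptides, and no net charge to gather a cloud of counterions. The dialysate accounts for the terbium in solution.

So I'll keep the homogeneous model and, if it gives two, report two bound ions per peptide.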